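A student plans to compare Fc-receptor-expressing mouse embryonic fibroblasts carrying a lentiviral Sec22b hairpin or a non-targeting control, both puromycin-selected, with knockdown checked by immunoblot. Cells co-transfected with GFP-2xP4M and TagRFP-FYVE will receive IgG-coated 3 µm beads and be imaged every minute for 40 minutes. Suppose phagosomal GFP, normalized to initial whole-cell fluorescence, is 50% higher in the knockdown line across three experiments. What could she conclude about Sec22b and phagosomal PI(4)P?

If the attribution to Sec22b later proved wrong despite a convincing blot and a well-behaved control, the likeliest hidden step would be the hairpin itself. The blot shows that Sec22b fell, but cannot show that nothing else did, and a non-targeting hairpin has a different seed sequence. Repeating the experiment with the same lines would reproduce any off-target effect. To explain the result, however, an unintended target would have to be suppressed enough to raise phagosomal PI(4)P by half. Seed-mediated repression is common but usually modest, and it would need to hit a relevant pathway. Sec22b, by contrast, is verifiably depleted and offers a direct mechanism: it helps tether ER to other membranes, at contacts where transfer proteins remove PI(4)P for hydrolysis by Sac1. Losing it predicts the observed direction, making an off-target explanation possible but less likely.

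A second route to error runs through the probes. FYVE can mask PI(3)P and slow maturation when strongly expressed, and 2xP4M can shield PI(4)P. Both lines receive both probes, though, so these effects are shared. Creating a 50% difference would require substantially and consistently different expression between lines, or an unusual interaction with the knockdown, and nothing described suggests either. Normalizing to initial whole-cell GFP also corrects for ordinary variation in reporter abundance, while the images already collected allow expression levels to be compared.

She could reasonably conclude that the Sec22b knockdown line accumulates more phagosomal PI(4)P, supporting a role for Sec22b in limiting this lipid during the first 40 minutes. The 50% describes probe recruitment, which need not scale exactly with lipid concentration, and it does not distinguish slower removal from faster supply. Rescue with hairpin-resistant Sec22b, or a second hairpin, would secure the attribution, and the likeliest outcome is that it would confirm this reading.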